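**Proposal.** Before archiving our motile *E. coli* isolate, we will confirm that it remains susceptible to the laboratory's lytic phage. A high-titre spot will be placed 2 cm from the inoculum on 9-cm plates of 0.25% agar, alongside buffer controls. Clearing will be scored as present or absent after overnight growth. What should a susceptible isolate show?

**Review.** This assay catches only the beginning of an encounter whose shape changes later. On a larger plate, attractant remaining in the killed region can guide the two flanks together, leaving only a thin infected track. An overnight wedge would therefore mislead anyone using it to estimate long-term clearing.

You are asking only whether killing occurs, and a wedge that would eventually close demonstrates that just as well as one that stays open. Expect a cleared sector spreading outward from the phage spot, and uninterrupted growth on the buffer plates. Run it in the small dishes and score it as proposed.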